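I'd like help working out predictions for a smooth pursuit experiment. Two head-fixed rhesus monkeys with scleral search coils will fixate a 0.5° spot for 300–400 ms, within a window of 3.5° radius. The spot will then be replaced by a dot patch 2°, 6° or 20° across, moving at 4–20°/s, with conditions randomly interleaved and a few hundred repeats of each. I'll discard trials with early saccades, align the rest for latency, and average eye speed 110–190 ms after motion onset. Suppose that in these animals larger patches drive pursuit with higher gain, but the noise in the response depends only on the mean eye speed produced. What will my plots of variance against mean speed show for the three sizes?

If noise depends only on mean eye speed, patch size can affect variance only by changing that mean. A 20° patch at 10°/s with a gain of 0.6 and a 2° patch at 15°/s with a gain of 0.4 would both produce 6°/s, and therefore the same variance.

Could starting gaze add variance for the smallest patch, given that the fixation window is wider than it is? The monkeys would have to use much of that window, but it is only a rejection limit. Monkeys fixating a 0.5° spot normally stay within roughly half a degree, so even the 2° patch starts on or beside the fovea. That is too little displacement to separate the curves appreciably.

With a few hundred trials, each variance estimate will have roughly 8–10% sampling error. Within that scatter, each monkey's three sizes will fall on one rising curve, approximately quadratic if the standard deviation scales with the mean. At any given target speed, larger patches will sit farther along that same curve, with higher means and higher variances.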